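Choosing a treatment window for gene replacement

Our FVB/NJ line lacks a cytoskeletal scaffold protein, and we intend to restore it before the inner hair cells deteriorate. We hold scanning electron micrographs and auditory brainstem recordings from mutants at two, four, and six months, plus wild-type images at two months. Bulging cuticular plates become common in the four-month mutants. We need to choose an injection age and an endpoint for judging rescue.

Establish that the bulging is disease before scheduling injections. Wild-type FVB/NJ plates can themselves enlarge and grow a small knob by about four months. Our apparent onset could be normal aging, and an effective treatment could then seem to fail.

1. Collect wild-type littermates at every age, including the planned endpoint, record their responses, and image matching cochlear positions. This matters most, because the two-month reference can inflate every later damage count. It also tests the age change locally, which is necessary because it is known from one colony and its exact timing is uncertain.

2. Derive scoring limits from those littermates. Keep the tilt fixed and log apical area and knobs separately. A rule that condemns many older wild types is probably measuring age.

3. Send ambiguous specimens for radial sectioning and transmission electron microscopy, because surface shape may not separate the genotypes. Accept a homogeneous, dense plate as normal even if it overhangs a supporting cell. Treat discontinuity, or displacement to the border with the apex protruding into the scala media, as pathological.

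4. Label actin, spectrin, and microtubules for an independent confocal check. The first two normally fill the plate, sparing the former kinocilium site, and microtubules encircle it. Microtubule-filled central gaps indicate remodeling. Validate this in older littermates, since the contrast is established only through two months.

5. Divide affected cells by cells examined, once for plates and once for bundles. Plot both fractions against amplitude loss at the corresponding frequency. Swollen plates can accompany anything from intact responses to severe loss, so fused or disarrayed bundles may be the better guide to function.

6. Schedule injection before mutants first diverge from wild types of their own age. Define rescue as a shift from untreated mutants toward wild types at the endpoint age, because even complete rescue need not preserve a youthful surface.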